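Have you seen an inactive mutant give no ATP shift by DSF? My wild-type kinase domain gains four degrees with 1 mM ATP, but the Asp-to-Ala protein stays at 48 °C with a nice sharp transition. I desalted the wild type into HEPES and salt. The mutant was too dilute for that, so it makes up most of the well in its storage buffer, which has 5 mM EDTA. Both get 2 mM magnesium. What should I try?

The likeliest cause is EDTA carried over with the mutant. If its storage buffer makes up most of the well, you have more than 2.5 mM EDTA against 2 mM magnesium, leaving almost none free. Most kinases need magnesium to bind ATP well, so you can't yet attribute the difference to the mutation.

1. For the quickest test, raise MgCl2 to 10 mM in the mutant wells and compare with and without 1 mM ATP. Use magnesium alone as the baseline, since it can shift the melting temperature itself.

2. On the same plate, run wild type in the same proportion of mutant storage buffer, with 2 and 10 mM magnesium, each with and without ATP. If its shift disappears at 2 mM and returns at 10 mM, the buffer is enough to explain your result.

3. For the proper comparison, put both proteins into the same HEPES and salt buffer. Dialyse the mutant, which barely dilutes it, or spin concentrate it before desalting. Run triplicates at about 2 to 5 µM protein with 5 to 10 mM magnesium, titrating pH-adjusted ATP from 0 to 2 mM.

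If the mutant still doesn't shift, the result may be real, and which aspartate you changed matters. The DFG aspartate coordinates magnesium, so losing it can weaken Mg-ATP binding considerably. Mutants of the catalytic HRD aspartate often retain binding, but some substitutions weaken it greatly. This may not hold for your kinase, so check by titrating a second substitution alongside. The sharp transition suggests a folded protein, but doesn't establish that its nucleotide pocket works.

To probe the pocket, try 10 to 20 µM of an ATP-competitive inhibitor that shifts your wild type, with matched DMSO. Staurosporine is a reasonable candidate and needs no magnesium, so a shift would support an intact pocket. Because binding can occur with little thermal stabilisation, confirm any apparent loss of ATP binding with mant-ATP fluorescence, or ITC if you can make enough protein.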